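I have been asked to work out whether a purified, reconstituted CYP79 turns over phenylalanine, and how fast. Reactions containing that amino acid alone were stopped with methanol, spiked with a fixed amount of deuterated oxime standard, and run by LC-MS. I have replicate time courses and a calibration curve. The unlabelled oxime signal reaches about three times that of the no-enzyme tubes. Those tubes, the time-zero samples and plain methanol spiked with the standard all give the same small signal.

A CYP79 product this close to its control makes me pause before subtracting. In leaves expressing the downstream pathway, the background is made by the living host, and it can vanish when an active CYP79 is added. There I would keep the values unsubtracted and include an active enzyme of different specificity, since the control might not represent the background in my samples.

Could the enzyme change this background? The signal is just as large in methanol plus standard as in the no-enzyme tubes, so it arrives with the workup, most likely as unlabelled oxime in the standard. Every tube receives the same amount, and the enzyme is no longer working by then. The time-zero samples show that the protein itself does not alter it. I have a fixed, additive blank, and ordinary subtraction is right.

I will proceed in this order.

1. I will divide each unlabelled peak area by its deuterated peak area.

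2. I will subtract the mean no-enzyme ratio from each reaction's ratio, keeping any slightly negative values so that I do not bias the averages.

3. I will divide the net ratios by the calibration slope to obtain amounts of oxime, checking that the samples lie within the calibrated range.

4. I will plot amount against time for each replicate and fit the early, linear portion. Dividing that slope by the amount of P450 gives turnover per minute.

5. I will test whether the reactions significantly exceed the blanks, allowing for scatter in both, and estimate the detection limit from the variation among blanks.

6. I will report one mean rate with its confidence interval, along with the blank level, the phenylalanine concentration and the assay conditions.

If the net oxime rises with time and clears the detection limit, I will conclude that the enzyme accepts phenylalanine in vitro. The controls already in hand are enough for that.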